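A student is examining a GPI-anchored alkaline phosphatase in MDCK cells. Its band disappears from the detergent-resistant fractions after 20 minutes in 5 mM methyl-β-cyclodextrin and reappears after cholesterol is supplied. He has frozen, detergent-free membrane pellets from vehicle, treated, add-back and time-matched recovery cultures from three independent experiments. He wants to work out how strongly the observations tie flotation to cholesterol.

Measure cholesterol, phosphatidylcholine and sphingolipids in every pellet, each per milligram of protein. The reason follows from what a gradient records.

Call these amounts C, P and S. The floating share, F = buoyant signal/total signal, can depend on all three. Cyclodextrin can extract each, so F can fall through losses of P and S while measured C holds steady. Measuring only C leaves two variables unknown.

Add-back raises C, which can increase membrane order even while P and S remain low. Different compositions may therefore give the same F, and rescue cannot reveal what was removed.

Shares cannot settle this either, because C/(C + P + S) rises when P alone falls. Instead, calculate loss = 1 − treated/vehicle from each protein-normalized amount.

If only C falls, and add-back normalizes C and F, cholesterol loss is supported as the cause. Otherwise, conclude that the shift is cyclodextrin-sensitive and reversed by cholesterol loading, and test reduced cholesterol synthesis separately.

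This reasoning cannot predict which lipids fall. Laboratories disagree, so check the pellets.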